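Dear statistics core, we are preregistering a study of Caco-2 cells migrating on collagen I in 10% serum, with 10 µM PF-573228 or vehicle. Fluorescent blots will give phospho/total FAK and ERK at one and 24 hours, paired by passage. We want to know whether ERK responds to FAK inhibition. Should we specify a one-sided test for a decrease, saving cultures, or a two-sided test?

Your first option treats a fall and no change as the only outcomes of interest. A pathway that regulates itself has a third available, since disturbing it can drive its output above the resting level.

With ERK as that output, even a large increase would come back as nonsignificant, and you might report that ERK ignores the treatment.

Under your conditions, an increase is the result to prepare for. This inhibitor can raise phospho-ERK by roughly 40% within an hour and nearly double it by the next day, although FAK phosphorylation and migration drop. The cause is unestablished, and laboratories using other cells get mixed results, so check the sign at both times.

Please register two-sided tests against time-matched vehicle, with FAK-pY397 as the criterion for inhibition. Set replicate numbers from a pilot, paying most attention to late ERK, which is likely to be noisiest.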